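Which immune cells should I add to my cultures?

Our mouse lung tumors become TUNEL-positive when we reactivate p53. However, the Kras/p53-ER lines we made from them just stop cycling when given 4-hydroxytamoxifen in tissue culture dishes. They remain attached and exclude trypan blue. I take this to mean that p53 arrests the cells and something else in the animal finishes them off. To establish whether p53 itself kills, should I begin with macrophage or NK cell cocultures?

Try the tumor cells alone in Matrigel first. Making those lines removed their three-dimensional surroundings as well as the immune system. Such cells can survive p53 activation as a monolayer and still undergo apoptosis as embedded colonies, with no immune cells added.

1. Split several lines between dishes and gels made from chilled Matrigel and medium at 3:2. Give colonies roughly 48 hours to form.
2. Supply fresh vehicle or 100 nM 4-hydroxytamoxifen each day for three days. Dose cells lacking p53-ER too, to rule out toxicity.
3. Without dissolving the gels, stain with calcein AM and ethidium homodimer. Work out the dead share of all counted cells at multiple depths.
4. Assay extra wells for cleaved caspase-3 and BrdU incorporation.

A rise in both death and caspase over vehicle gels means immune cells aren't required for killing in culture, although they could still contribute in mice. Discount death found solely inside large colonies, and show the dish results too.

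Experience differs among groups and the mechanism is unsettled, so verify this in your lines before choosing a coculture.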